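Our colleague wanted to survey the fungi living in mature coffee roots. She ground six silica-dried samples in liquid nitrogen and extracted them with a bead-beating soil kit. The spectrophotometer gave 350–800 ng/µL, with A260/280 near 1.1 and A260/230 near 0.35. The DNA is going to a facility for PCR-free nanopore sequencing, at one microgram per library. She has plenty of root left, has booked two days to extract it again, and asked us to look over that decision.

Her decision is sound, and she should go ahead.

Ratios like these can lead people to discard usable DNA when the job is endpoint PCR of a short, multicopy target. That assay needs so little template that the extract can be diluted tens of times, and the compounds that absorb ultraviolet light need not inhibit the polymerase at that strength. For such a job, we would ask for a trial PCR before replacing any extract from an inhibitor-removal kit.

Her libraries, however, are PCR-free and take a microgram each. The contaminants would enter the repair and ligation reactions with little dilution, and a successful PCR would not show that those reactions will work. The usual purity requirements apply, so she should proceed as follows.

1. Obtain the facility's limits for purity, mass and fragment length. Typical purity targets are about 1.8 for A260/280 and 2.0–2.2 for A260/230.
2. Grind about 250 mg of fine roots per extraction in liquid nitrogen, and add extra buffer if the powder soaks it up.
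3. Predigest with proteinase K and β-mercaptoethanol, using a fume hood, before continuing with the kit. Allow two to three hours for the whole extraction.
4. Measure both ratios again. Predigestion should improve them considerably, but A260/230 may still fall short and call for further cleanup.
5. Measure concentration with a fluorescent dye for double-stranded DNA, because contaminants probably inflated the first readings.
6. Check fragment length. Bead beating shears DNA, so she may need gentler lysis if the facility wants very long molecules.

She should take one sample through these checks before processing the other five, since this extraction is not guaranteed to meet sequencing requirements. She can then submit the preparations that meet the facility's limits.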